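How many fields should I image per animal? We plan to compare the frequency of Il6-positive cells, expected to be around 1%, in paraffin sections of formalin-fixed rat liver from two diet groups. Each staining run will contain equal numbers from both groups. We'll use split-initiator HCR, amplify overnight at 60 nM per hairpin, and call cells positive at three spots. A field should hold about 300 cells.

Batch effects are what most people would warn about, but your balanced runs keep them from being confused with diet. The number of fields depends more on the fact that you're seeking rare events with an amplifier run long and richly supplied. Such conditions can create occasional signals from no target at all, and when true events are rare, occasional false ones may rival them. More sampling just measures the mixture more precisely.

Overnight hairpins at 60 nM can do this in human paraffin tissue, probably through sticking or untriggered chain growth. For rat liver it's a suspicion to test. But if 2% of cells reached three spots spuriously, a true doubling from 1% to 2% would look like roughly 3% against 4%. You'd understate the fold change, and a sample sized for the clean figures could miss it.

So optimise hairpin concentration before fixing the imaging schedule. Stay with 12 to 16 hours, as liver is autofluorescent and shorter times cost brightness, and try 6 nM of each hairpin. That tenfold dilution reportedly reduces nonspecific amplification in human sections while leaving cells classifiable, but the evidence is thin enough to make it only a starting point. On adjacent sections of liver known to express Il6, compare 6, 20 and 60 nM, each with and without probes, and add a hairpin-free section for autofluorescence. Pick the lowest concentration that preserves the known positives. Then recheck your three-spot threshold against the images, and calculate the number of fields from the positive and no-probe rates at that concentration.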